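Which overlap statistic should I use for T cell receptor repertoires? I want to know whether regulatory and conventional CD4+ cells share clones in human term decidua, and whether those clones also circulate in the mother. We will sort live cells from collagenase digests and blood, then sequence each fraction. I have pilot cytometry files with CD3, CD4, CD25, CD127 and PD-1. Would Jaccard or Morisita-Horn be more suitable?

Some decidual Tregs express CD127, so a CD127-low sort can discard their clones before any statistic sees them. Morisita-Horn is reasonable for abundance-weighted overlap, but first add CD26 to your panel.

Within live decidual CD4+ T cells, collect CD25-high CD26-low Tregs without a CD127 restriction. Leave a gap, then take the CD25-low/intermediate population as conventional. Keep its PD-1-high members. Those lacking FOXP3 are more likely expanded conventional effectors than another regulatory subset, so dropping them could remove your largest clones. Blood can stay on CD25/CD127 gates.

Experience with this differs between labs, and support is thin. Test it by staining fixed spare digest from several donors for FOXP3 and Helios alongside the surface markers. For both the CD26 and CD127 gates, calculate the share of gated cells that are double-positive and the share of all double-positive CD4+ cells captured. Choose boundaries on both figures.

Restain the sorted fractions too, because conventional cells in the Treg tube will masquerade as shared clones.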